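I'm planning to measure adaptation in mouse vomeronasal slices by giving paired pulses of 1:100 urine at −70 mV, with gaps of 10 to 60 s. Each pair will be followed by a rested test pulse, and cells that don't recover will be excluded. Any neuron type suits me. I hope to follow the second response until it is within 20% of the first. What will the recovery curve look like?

Rundown is the usual concern, but your rested test pulses already guard against mistaking it for adaptation. I'd look instead at how small a shortfall you need to read. As any signal returns toward its original size, the remaining deficit dwindles while the noise stays put, so a weak signal seems to finish recovering early.

Your first response will be only 2–4 pA, making a 20% deficit about 0.6 pA. Expect a ragged curve whose later points can't be distinguished from full recovery, and a risk of underestimating how long adaptation lasts.

I would use 10 nM 17β-estradiol 3,17-disulfate (E1050), accepting that the curve will describe steroid-sensitive cells. For reasons still unknown, these give around 500 pA at −70 mV, so that last deficit would be about 100 pA. The evidence for this amplitude is narrow, so test it in your preparation. Set aside time to screen the apical layer, where perhaps a tenth of cells respond, and possibly far fewer. Start with 5 s pulses, let the current decay between them, and divide each second peak by its own first.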